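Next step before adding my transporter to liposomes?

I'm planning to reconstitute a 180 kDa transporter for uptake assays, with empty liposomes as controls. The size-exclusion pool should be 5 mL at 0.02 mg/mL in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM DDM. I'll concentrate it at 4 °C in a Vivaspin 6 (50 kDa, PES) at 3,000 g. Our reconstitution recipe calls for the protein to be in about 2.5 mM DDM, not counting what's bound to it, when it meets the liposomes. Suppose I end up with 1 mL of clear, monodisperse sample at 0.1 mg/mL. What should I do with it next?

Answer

Your protein numbers look good: 100 µg in and 100 µg out, with no sign of aggregation, so there is no reason to repeat size exclusion. The buffer and salt pass freely through the membrane and will be unchanged. The open question is how much DDM stayed behind, and a clear, monodisperse sample can't tell you, since it could look that way anywhere comfortably above the critical micelle concentration.

It is tempting to multiply 0.5 mM by five and conclude that you've landed on 2.5 mM. DDM micelles are roughly 70 kDa, so a 50 kDa membrane can retain them, but about 0.17 mM of your detergent is monomer, which goes through. That is a third of the starting concentration. You begin with 2.5 µmol and lose about 0.7 µmol in 4 mL of filtrate, leaving around 1.8 mM even with perfect micelle retention. The cutoff isn't sharp, and micelles are close to it, so the real figure could be considerably lower. Equally, assuming it is still 0.5 mM and adding another 2 mM could take you to nearly 4 mM.

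Detergent bound to the transporter won't close the gap. At about 0.55 µM protein, a few hundred molecules each contribute only 0.1 to 0.2 mM, and your recipe excludes that anyway. The shortfall is worth correcting because liposome destabilisation depends on the detergent-to-lipid ratio, and falling below the intended range risks poor insertion that would look like a weak transporter.

I would measure the DDM and then top it up to 2.5 mM before adding liposomes. A phenol–sulfuric acid sugar assay on a small aliquot, against DDM standards, suits your glycerol-free buffer; subtract the small bound allowance. Each missing 1 mM needs about 5 µL of 10% stock per millilitre. Give the empty liposomes the same final detergent concentration. I'm quite sure you will be under target, but not sure enough of the amount to dose it by calculation.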